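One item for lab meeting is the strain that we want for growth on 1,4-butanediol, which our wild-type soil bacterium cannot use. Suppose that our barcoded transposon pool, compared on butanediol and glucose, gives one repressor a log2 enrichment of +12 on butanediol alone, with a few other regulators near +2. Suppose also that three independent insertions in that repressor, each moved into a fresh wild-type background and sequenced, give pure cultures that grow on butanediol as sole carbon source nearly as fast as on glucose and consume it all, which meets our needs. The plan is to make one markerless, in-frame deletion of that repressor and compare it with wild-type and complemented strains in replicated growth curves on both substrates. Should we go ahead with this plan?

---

Let's start with the size of the signal. A log2 enrichment of twelve is about four thousandfold, against fourfold for the other regulators. If most of the pool cannot grow, that is roughly what twelve doublings of one class of mutants would produce. The exact value is sensitive to low counts, but the thousandfold gap gives us little reason to pursue the runners-up, which might just be feeding on leaked intermediates.

Could the winner also depend on its neighbours, or on a second mutation picked up during selection? Both are real possibilities in a pool. However, three separate insertions reproduce the phenotype in fresh, sequenced backgrounds and in pure culture, so neither explanation survives. Growth on a contaminant or stored carbon fails as well, because the butanediol is all consumed. A toxic aldehyde could accumulate if the first oxidation outran the second, but growth at nearly the glucose rate through to substrate exhaustion says that any imbalance is tolerable at this concentration.

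The remaining question is whether a deletion will behave like an insertion. A transposon can block downstream transcription or drive neighbouring genes from its own promoter, and three insertions in one gene could share that effect. Still, loss of a repressor releasing a latent oxidation pathway is much the simpler explanation. The proposed experiment also tests the distinction directly. If repressor loss is sufficient, the in-frame deletion will grow on butanediol and complementation will suppress that growth. If the deletion fails, we will have spent a few weeks and will still have three working strains.

Constant expression of the pathway might carry a cost on glucose, but the enrichment pattern gives no particular reason to expect a large one, and the planned curves will measure it. Combining further regulator mutations would offer little, since the single mutants already meet our needs.

So yes, I would make the single deletion and run the comparison exactly as proposed. I think it very likely that it will grow like the insertion strains, with the complemented strain behaving like wild type.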